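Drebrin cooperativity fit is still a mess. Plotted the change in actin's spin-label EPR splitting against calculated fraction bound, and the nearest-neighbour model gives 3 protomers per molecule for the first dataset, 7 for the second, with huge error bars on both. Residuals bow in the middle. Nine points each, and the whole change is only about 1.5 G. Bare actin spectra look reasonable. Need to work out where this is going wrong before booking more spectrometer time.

My first suspect is the calculated fraction bound. The fitted range comes from the curvature, so an error in Kd, stoichiometry or active drebrin concentration feeds straight into it and could bow the residuals. Overestimating occupancy twofold roughly halves the range. With nine points across 1.5 G, 3 and 7 probably aren't distinguishable anyway.

First I'll check that the calculation includes depletion and counts protomers covered per drebrin consistently with the model. Then I'll refit with Kd halved and doubled, and concentrations shifted by 20%, to see whether the bow disappears or the answer swings between 3 and 7. I'll also check where Kd and stoichiometry came from. Pelleting gives apparent constants that may not transfer between actin concentrations, even with depletion included. Drebrin's may hold, but unless that's verified for this construct, I need measured occupancy across the titration, from pelleting the same labelled actin at the EPR concentration, buffer and temperature.

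The second suspect is the splitting itself, since peak positions in overlapping spectra needn't shift linearly with population. I can test that now by fitting the area-normalised spectra as mixtures of bare and saturated actin. If that works, I'll use those weights instead. If it doesn't, I'll check for free label, an unsaturated endpoint or a third state.

Then I'll fit both datasets together, sharing the cooperative length but with separate endpoints, and profile its error. No booking until that's done. Any new run gets replicated endpoints and extra points below 30% occupancy, where the models differ most. If simulated data with my noise still can't separate 3 from 7, I'll report a bound or try a more responsive probe.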